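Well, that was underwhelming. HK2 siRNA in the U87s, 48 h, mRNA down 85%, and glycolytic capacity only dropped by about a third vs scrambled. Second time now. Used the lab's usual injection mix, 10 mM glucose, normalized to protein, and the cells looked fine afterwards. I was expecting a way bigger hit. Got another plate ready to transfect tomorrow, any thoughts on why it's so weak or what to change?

My best bet is that HK1, which U87s also express, is carrying the remaining flux, so a third may be the real effect. HK2 protein may also be lingering at 48 h. And if your usual mix relies on oligomycin, ATP demand can cap the scrambled cells below their true capacity, hiding part of the difference.

Tomorrow, transfect scrambled, HK2 and, if you have the siRNA, HK1 and double knockdowns, keeping total siRNA equal. Seed lighter, read at 72 h and blot parallel wells for both proteins. Compare your usual mix with rotenone plus antimycin A (1 µM each) followed by 20 µM monensin.

If HK2 protein persists, try 96 h. A wider gap with monensin implicates the assay ceiling, while a big drop only in the double knockdown means HK1 is covering. If even the double retains capacity after monensin, compare it with identically treated sugar-free cells, since some of that signal may not be glycolysis.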